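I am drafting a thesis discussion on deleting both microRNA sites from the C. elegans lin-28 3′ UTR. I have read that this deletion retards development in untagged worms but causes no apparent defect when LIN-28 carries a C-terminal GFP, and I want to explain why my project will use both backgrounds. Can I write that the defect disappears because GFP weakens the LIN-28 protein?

Call that the leading explanation, since "because" claims too much.

You can state the effect outright. C-terminal GFP hides the retarded development caused by this deletion, even though late larval fluorescence rises about four- to fivefold. The tagged parent looks normal and has normal protein levels on western blots. You can also state that its net LIN-28 activity is slightly reduced, as it has more let-7, which LIN-28 directly represses.

Net activity, however, reflects both how well each molecule works and how many are present where they matter. The tag slightly lowers early larval mRNA, and a whole-animal blot could miss a protein shortage in a few critical cells.

Your design holds under both explanations, so write this: "C-terminal GFP lowers net LIN-28 activity and masks the deletion phenotype, most likely by impairing the protein, although it might instead reduce abundance in critical cells or stages. We will therefore make the same deletion in both backgrounds, measure fluorescence against the tagged parent, and score development in untagged mutants against their own parent."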